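A conditional allele is meant to leave a mouse gene working until the enzyme Cre cuts it out. I've been reading about an Atf4 allele whose inserted DNA wrecks splicing from the outset. Controls without Cre are already deficient, so the deletion looks inconsequential.

Then there is CLR03, the supposedly idle version of the inhibitor CLR01. At higher doses it damages fibroblasts in serum-free medium, for reasons still unexplained. Measured against those ailing cells, genuine inhibition shrinks. In both cases, the control has quietly done some of the treatment's work.

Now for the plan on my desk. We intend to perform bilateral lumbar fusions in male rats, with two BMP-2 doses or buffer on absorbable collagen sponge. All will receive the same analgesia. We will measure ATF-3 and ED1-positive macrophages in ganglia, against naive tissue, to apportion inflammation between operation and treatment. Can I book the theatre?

My operated reference also contains something merely assumed to be idle, and I would subtract away whatever it does. The sponge is my inserted DNA or my CLR03, and I have no equivalent of wild-type mice or vehicle wells. Naive rats won't serve, as they skip surgery too. I would assign too much to the operation and too little to the implant.

In fact, collagen with only buffer can pull macrophages into neighbouring ganglia and nerves, probably without contact. I mustn't take ATF-3 as proof that injury explains them, because sponge-free surgery raises it just as far while fewer accumulate.

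Before booking, I'll add an identically exposed group with nothing implanted. We'll sample around days 1, 3 and 7, count ED1-positive cells per area in ganglion and nerve, and report buffer sponge minus surgery alone as the implant effect.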